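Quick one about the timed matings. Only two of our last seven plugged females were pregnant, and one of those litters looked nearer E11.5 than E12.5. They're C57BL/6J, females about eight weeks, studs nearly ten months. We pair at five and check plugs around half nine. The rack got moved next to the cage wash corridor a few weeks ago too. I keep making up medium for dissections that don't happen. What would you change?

I'd replace the studs with proven males aged three to six months, and ask to move the rack somewhere quiet, since both age and disturbance can reduce pregnancies. House new studs singly for a week first. If failures cluster under particular males in your records, blame them; if they began with the move, suspect the room.

Pair females in visible proestrus or oestrus, and check plugs by eight, before they fall out. Seven is a small sample, and one young litter is unremarkable in B6, so stage by limbs or somites.

To save medium, weigh females at plug and at E10.5. A gain of 2 to 3 g or more usually means pregnancy, so make it up only then. If you need embryos urgently, order timed-pregnant females.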